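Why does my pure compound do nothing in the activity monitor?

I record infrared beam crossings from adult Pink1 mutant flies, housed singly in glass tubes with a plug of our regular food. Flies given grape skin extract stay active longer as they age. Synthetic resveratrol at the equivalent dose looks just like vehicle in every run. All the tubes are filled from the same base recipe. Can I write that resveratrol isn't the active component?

Best answer: Not yet. Does that recipe include Tegosept, also called nipagin? It can impair mitochondria, which are already compromised in Pink1 flies. Add a slightly toxic synthetic preparation and the net benefit could vanish, even though the extract works. Using one recipe throughout does not control for that interaction.

Make plugs with and without Tegosept, each carrying vehicle, resveratrol or extract at your current doses. Load mutants and healthy background controls on all six, across several independent cohorts. Change tubes frequently and record any microbial growth.

For each cohort, compute (resveratrol minus vehicle without Tegosept) minus (resveratrol minus vehicle with Tegosept), using your usual activity measure. Report the mean and confidence interval. A clearly positive value supports masking. Check also whether resveratrol reduces activity or survival in the healthy flies.

If it beats vehicle on preservative-free plugs, report that condition and see how close it comes to the extract. Otherwise, look at purity, dose, uptake and combinations. The precedent concerns survival in a different mutant, so treat this as an inexpensive check.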